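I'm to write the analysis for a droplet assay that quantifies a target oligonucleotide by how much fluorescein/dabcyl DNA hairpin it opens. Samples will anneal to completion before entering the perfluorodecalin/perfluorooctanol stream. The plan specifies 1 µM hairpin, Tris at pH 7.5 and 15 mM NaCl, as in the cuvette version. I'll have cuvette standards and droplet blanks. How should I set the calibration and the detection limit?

Incomplete hybridisation would be the obvious thing to fret over, but the samples finish annealing before they reach the chip. I'm less comfortable about carrying a calibration from one physical setting into another. It holds only if each species gives the same signal in both, and surrounding a small volume with a second liquid gives molecules a boundary that the standards never encountered.

If closed hairpin decays differently in droplets, my fit could find target in a blank, or underestimate it in a weak sample. I can't assume a sign. Subtracting the blank won't necessarily rescue me either, because the duplex may be affected differently. A detection limit based on the scatter of blanks would conceal all this.

So the buffer has to be settled before the statistics. Low salt is known to distort a labelled hairpin's decay in this oil mixture, even where a cuvette shows no salt effect, and higher salt cures it. The cause is probably interfacial. I'll ask for 150 mM NaCl in place of 15 mM, in standards, samples and every aqueous inlet, with 25 mM Tris, pH 7.5, and 0.2 mM MgCl2.

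Then I'll compare closed and fully annealed hairpin across the formats, lifetime by lifetime and amplitude by amplitude, raising the salt further if they disagree. Once they match, I'll fix those references and calculate the limit from droplet blanks in that buffer.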